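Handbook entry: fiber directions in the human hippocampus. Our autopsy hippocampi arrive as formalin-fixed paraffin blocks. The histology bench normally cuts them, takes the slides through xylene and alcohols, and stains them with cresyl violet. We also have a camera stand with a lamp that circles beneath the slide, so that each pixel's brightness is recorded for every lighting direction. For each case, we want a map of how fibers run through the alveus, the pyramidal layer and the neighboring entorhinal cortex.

Run computational scattered light imaging (ComSLI) while the section is still in paraffin. Dewaxed, unstained tissue is almost transparent. The alveus remains measurable, but gray matter orientations sink into noise, and staining restores only some of them.

1. Cut at about 5 µm, float onto glass, and dry below the wax's melting point as a precaution against altering it.
2. Keep the slide away from xylene, alcohols, stains and solvent-based mountants. Scattering requires refractive index differences, which paraffin probably increases around fibers.
3. Clean the bare glass, because dust and scratches produce artifacts.
4. Set the exposure on the waxed section. It may need roughly a tenth of the usual time or less, so stained-slide settings can saturate the camera.
5. Illuminate at about 45° and record a full rotation in 10–15° steps. Hold exposure constant so that the frames are comparable.
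6. Divide each frame by a blurred, normalized diffuser image from the same angle to correct uneven lighting.
7. Find peaks roughly 180° apart in each pixel's angular profile. Fibers scatter across their length, so each pair gives an in-plane orientation of (φ₁ + φ₂)/2, modulo 180°. Several pairs indicate a crossing.
8. Inspect the pyramidal layer and cortex before releasing the slide. Look for clear pairs and coherent directions that recur in adjacent sections, since a good alveus does not prove gray matter sensitivity.
9. Now dewax, stain and rescan for anatomical reference. White matter directions should agree between scans.

Compare cases at the same preparation stage, or signal lost in xylene could be mistaken for lost fibers. The maps also include oriented structures other than axons. Evidence for the gray matter benefit is limited and mostly qualitative, and its mechanism is unconfirmed, so check it against a dewaxed neighboring section.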